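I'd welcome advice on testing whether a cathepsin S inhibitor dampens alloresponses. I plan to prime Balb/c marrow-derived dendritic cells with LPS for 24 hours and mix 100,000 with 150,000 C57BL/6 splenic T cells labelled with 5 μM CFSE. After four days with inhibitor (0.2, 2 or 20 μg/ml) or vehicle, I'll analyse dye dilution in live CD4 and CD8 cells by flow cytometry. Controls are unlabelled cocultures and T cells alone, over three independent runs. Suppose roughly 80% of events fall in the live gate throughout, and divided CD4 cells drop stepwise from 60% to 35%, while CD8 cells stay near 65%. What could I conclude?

Let's follow a labelled T cell to the final percentage. It meets allogeneic MHC, divides, halves its CFSE each time and must survive to be counted. Could the inhibitor simply kill dividing cells? Dead cells can fragment and escape the live-gate calculation, so 80% viability alone is imperfect reassurance. However, CD8 cells in the same wells keep dividing at 65%. Toxicity would have to strike CD4 cells selectively while leaving overall viability unchanged, which makes general poisoning unlikely.

Next, what else could enter our divided gate? Unlabelled dendritic cells are CFSE-negative, but few marrow-derived ones express CD4 or CD8, and gating on CD3-positive singlets handles them. They are unlikely to create a dose-dependent fall of 25 percentage points. We should remember that the divided fraction counts descendants, so it is not the fraction of starting cells that responded.

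Now we follow the stimulus. Cathepsin S removes invariant chain so that class II molecules can load peptide, which fits a CD4-selective effect. After 24 hours of LPS, though, the dendritic cells already carry long-lived loaded complexes that the inhibitor cannot remove. That could limit the effect, and it means we cannot infer the exact step affected from dye dilution alone.

We could conclude that the inhibitor dose-dependently dampens CD4 alloproliferation, by about 40% in relative divided fraction, while sparing CD8 proliferation and showing no sign of general toxicity. This is consistent with reduced class II presentation. Establishing that mechanism would take evidence such as invariant-chain p10 accumulation in the dendritic cells and unaffected CD4 responses to anti-CD3/CD28.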